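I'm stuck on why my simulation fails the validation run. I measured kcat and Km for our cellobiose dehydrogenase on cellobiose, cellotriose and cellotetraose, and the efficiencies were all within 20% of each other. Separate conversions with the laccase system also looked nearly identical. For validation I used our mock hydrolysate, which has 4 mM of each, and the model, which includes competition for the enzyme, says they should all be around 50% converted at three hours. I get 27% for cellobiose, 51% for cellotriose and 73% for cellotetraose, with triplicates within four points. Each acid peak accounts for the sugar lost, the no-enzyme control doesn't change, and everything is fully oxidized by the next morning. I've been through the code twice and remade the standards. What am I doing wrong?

Probably nothing is wrong with your code or standards. Your data look like real competition, with the enzyme preferring longer chains more than your measured efficiencies suggest. Apparent constants from short, single-substrate assays don't always predict the split in a long conversion, so measure that in the mixture itself.

For simple competition, the ratio of ln(S0/S) values equals the ratio of the kcat/Km values. Yours are 0.31, 0.71 and 1.31, giving about 1 : 2.3 : 4.2. Average conversion is 50%, so the model gets the total rate right and only the split wrong.

The separate conversions could hide this, because at 4 mM the enzyme is probably saturated or limited by reoxidation, making all three run alike. Why the constants miss it is uncertain. Acceptor conditions may differ between assay and conversion. The Km fits could also be off if your lowest concentrations were near or above Km, or substrate was depleted during the reading, so check those curves.

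Sample the mixture at five or six times during partial conversion with your laccase system, measuring every sugar and acid, and plot ln(S0/S) for each sugar against that for cellobiose. Straight lines through the origin give the relative efficiencies as slopes, regardless of regeneration rate or enzyme decay. Curvature would suggest something beyond simple competition, in which case test added product acids.

Put those ratios into the model, keeping your kcat values and treating the adjusted Km values as specific to these conditions, and validate on a fresh mixture with unequal concentrations. As an independent check, repeat the kinetics from about 0.2 to 5 times Km at the conversion's pH, temperature and acceptor concentration. If the efficiencies still come out similar, keep the mixture ratios for the model.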